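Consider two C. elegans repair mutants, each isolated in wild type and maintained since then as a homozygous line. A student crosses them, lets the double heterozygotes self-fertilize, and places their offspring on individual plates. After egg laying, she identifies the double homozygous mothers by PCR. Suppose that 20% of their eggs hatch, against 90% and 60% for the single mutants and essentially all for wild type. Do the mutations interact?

Stock history deserves attention when homozygotes descend from balanced parents. Thus slx-1; him-6 appears completely inviable when obtained through nT1 but partly viable through hT2, and such a zero needs confirmation by another route. Here the mothers came from ordinary heterozygotes, with no balancer anywhere in their ancestry, so that concern does not apply.

Use the standard multiplicative comparison. Independence predicts 0.90 × 0.60 = 0.54. The observed 0.20 is well below this value. Provided the gap exceeds the variation among broods, the student should report a synthetic reduction in viability.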